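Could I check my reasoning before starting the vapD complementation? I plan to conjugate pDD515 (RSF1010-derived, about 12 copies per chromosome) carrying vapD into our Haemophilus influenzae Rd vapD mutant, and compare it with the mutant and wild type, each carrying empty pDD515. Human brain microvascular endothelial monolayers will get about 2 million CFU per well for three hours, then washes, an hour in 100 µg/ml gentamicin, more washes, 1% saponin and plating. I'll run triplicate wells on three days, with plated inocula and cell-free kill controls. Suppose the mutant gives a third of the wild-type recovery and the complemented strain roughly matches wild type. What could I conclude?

Plasmid burden could shift the baseline. Twelve copies of a roughly 10 kb vector add about 120 kb, or 7% of the chromosome. With roughly three to five doublings in three hours, a 10% growth penalty would lower numbers by 20–30%, well short of threefold. More importantly, all three strains carry the vector, so that cost largely cancels.

Dosage is a separate question, because VapD is the toxin partner of VapX, and extra copies could outrun the chromosomal antitoxin. That would most likely appear as poor transconjugant recovery or slow growth, which would work against rescue. Slow growth could also increase gentamicin tolerance, but 100 µg/ml is roughly 50–100 times a typical inhibitory concentration, and the kill controls test this directly. If the construct proves toxic, vapX should be included, with a vapX-only control.

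The assay should have enough range. Two million CFU on roughly 200,000 cells gives about ten bacteria per cell, which is unlikely to saturate uptake. An illustrative recovery of 0.1–1% gives 2,000–20,000 CFU for wild type and 700–7,000 for the mutant, so a few dozen extracellular survivors would not matter.

With comparable inocula and clean kill controls, the result would support the conclusion that vapD contributes to recovery of viable, gentamicin-protected Rd from these cells. Rescue makes polarity or a secondary mutation an unlikely explanation. This single endpoint does not separate growth in the well, attachment, entry and early intracellular survival, which would require total and cell-associated counts plus a time course.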